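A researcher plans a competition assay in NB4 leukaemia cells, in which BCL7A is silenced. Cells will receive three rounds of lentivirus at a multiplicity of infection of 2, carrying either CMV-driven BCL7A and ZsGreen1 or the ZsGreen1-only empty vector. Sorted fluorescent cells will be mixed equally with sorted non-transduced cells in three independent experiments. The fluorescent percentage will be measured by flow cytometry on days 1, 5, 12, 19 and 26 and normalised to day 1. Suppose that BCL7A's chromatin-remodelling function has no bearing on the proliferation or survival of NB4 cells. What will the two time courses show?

I first ask what could change the fluorescent fraction if BCL7A's function is irrelevant. One candidate is the cost of making an extra protein from CMV. The assay compounds small differences: over roughly 15 to 20 doublings, a 3% growth penalty would take a 50% share to about 40%. But BCL7A is only about 23 kDa, and a few integrated copies should supply a tiny fraction of total protein synthesis. The control already bears the cost of transduction and ZsGreen1, so I doubt that the additional burden approaches that size, let alone mimics strong tumour suppression.

I also consider CMV silencing, which is common in blood cell lines and would move cells into the negative gate without killing them. Sorting for expressing cells and carrying several copies should limit that loss, and both vectors use the same promoter, so any drift should be similar.

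I therefore expect two roughly flat, overlapping time courses, staying near 50% fluorescent, or 1 after normalisation, through day 26. Both may slip modestly because of silencing or reporter cost, but the BCL7A curve should show no substantial, progressive depletion relative to the empty vector.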